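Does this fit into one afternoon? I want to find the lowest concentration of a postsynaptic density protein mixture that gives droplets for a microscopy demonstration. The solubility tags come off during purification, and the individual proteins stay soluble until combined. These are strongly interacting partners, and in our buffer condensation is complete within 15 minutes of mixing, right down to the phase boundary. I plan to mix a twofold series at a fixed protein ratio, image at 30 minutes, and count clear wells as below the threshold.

Yes, it does. Counting an early clear well as negative causes trouble when droplets take longer to appear than you have allowed. That happens with the purified FUS prion-like domain, which can remain clear for about 10 hours after its tag is cut and then condense.

Your mixture finishes condensing within 15 minutes, even at the boundary. By the time you image, every well that is going to form droplets has already done so, and the clear wells mean what you take them to mean.

Prepare the twofold series in your usual buffer, combine the partners at the fixed ratio, and image at 30 minutes. Score each well for droplets. The threshold lies between the highest clear concentration and the lowest positive one. For example, if 1 µM is clear and 2 µM has droplets, it lies between 1 and 2 µM.

Book the microscope for the afternoon, run the series as planned, and use the lowest concentration with readily visible droplets for the demonstration.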